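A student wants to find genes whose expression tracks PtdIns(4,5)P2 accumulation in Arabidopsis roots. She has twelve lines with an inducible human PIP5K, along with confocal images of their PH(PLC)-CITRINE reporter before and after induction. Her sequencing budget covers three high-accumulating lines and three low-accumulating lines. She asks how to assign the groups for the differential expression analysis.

Grouping by reporter recruitment is customary, but it can put strong accumulators in the low group. Recruitment requires both lipid production and sensor binding, and in roots binding can fail despite enormous production. Both groups could then be rich in lipid, hiding the genes she wants.

The grouping must therefore come from extracted lipids. Radiolabel all twelve lines and the parent, induced and mock, in triplicate. Calculate induced/mock changes in PtdInsP2's share of labeled phospholipid and in PtdInsP2/PtdInsP, and assign groups from those. Displacement of a plasma membrane PtdIns4P sensor can corroborate the assignments.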